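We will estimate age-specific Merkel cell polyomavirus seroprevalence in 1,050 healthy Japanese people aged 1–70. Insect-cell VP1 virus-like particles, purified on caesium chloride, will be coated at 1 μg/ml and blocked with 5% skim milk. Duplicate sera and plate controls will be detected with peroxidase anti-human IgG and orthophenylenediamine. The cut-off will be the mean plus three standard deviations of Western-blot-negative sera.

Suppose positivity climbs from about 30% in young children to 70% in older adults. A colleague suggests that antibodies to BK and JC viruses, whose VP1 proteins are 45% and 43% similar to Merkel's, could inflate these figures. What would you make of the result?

I would take the result at face value: Merkel cell polyomavirus infection is common in this population, often begins in childhood, and has left detectable antibody in about 70% of older adults. Cross-reaction with BK or JC virus is unlikely to alter that appreciably.

Your colleague's explanation requires antibodies raised against those viruses to bind the outside of a Merkel particle strongly enough to exceed the cut-off. Overall VP1 similarity is a poor guide to this. The conserved residues lie largely in the structural core and at contacts between subunits, whereas antibodies to assembled particles mainly recognize conformational epitopes on the variable surface loops. At around 45% similarity, little of that surface will be shared. BK and JC VP1 are roughly 80% identical to each other, and particle-based assays can still largely distinguish the responses to them.

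Your cut-off provides further protection. BK infection is nearly universal by later childhood and JC infection is common in adults, so many of the Western-blot-negative reference sera should contain antibodies to these viruses. Any weak, general cross-binding will then be part of the background from which you set the threshold. The age pattern also fits poorly with BK as the source, since BK seroprevalence reaches a high level early and does not keep climbing into old age. JC seroprevalence does rise through adulthood, but it would still need the shared surface epitopes that these distant relatives largely lack. An occasional cross-reactive serum could not account for a rise of 40 percentage points.

Report the age-specific proportions, with confidence intervals, as Merkel cell polyomavirus seroprevalence. They indicate widespread early exposure, with progressively more people having been infected in the older groups.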